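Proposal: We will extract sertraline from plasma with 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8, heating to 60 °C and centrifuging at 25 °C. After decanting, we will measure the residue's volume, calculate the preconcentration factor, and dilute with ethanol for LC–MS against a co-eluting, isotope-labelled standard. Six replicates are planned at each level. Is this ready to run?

Review: Most readers will worry about ion suppression by the surfactant, but the co-eluting labelled standard should compensate for that.

My concern is that everything left after pouring is entered as a single substance. Whenever something else contributes to such a total, the named component comes out too large, and reproducibly so. Bacterial geneticists meet this with an antibody used to measure DNA:RNA hybrids. It also binds double-stranded RNA, so its signal exaggerates the hybrids unless that RNA is digested first.

What else could be in your residue? In this plasma system, 20–30% ammonium acetate is known to leave the surfactant-rich phase sandwiched between two aqueous layers, and decanting removes only the upper one. You would record surfactant plus salt solution as surfactant, and so understate the preconcentration the method can achieve. If the two volumes happened to be equal, the factor would be halved, although all six replicates might agree closely. You would also send a weaker, saltier sample to the instrument.

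Please add a step before running. After decanting, lower a microsyringe to the bottom of each tube and slowly draw off the aqueous liquid beneath the viscous phase. Spin again to confirm that none remains, and only then measure the volume and add ethanol.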